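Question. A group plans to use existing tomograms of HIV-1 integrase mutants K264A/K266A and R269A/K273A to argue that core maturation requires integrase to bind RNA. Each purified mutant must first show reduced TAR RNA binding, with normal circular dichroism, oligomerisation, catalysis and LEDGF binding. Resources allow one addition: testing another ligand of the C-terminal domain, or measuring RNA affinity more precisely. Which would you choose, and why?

Model answer. Misfolding is the familiar objection to such mutants, but the required structural and catalytic tests address it. The weaker link is the inference from "this change removes a function" to "this function explains the change's effects". Biological components are commonly used for more than one purpose, so a single lesion can cause several losses, whose combined effect is then charged to one.

For example, yeast lacking the adhesin Flo11 form smooth colonies and change the expression of many genes, possibly through feedback. Equally smooth yeast lacking Cis3 change few, so the first deletion overstates the influence of shape.

Two integrase mutants might seem to provide that kind of cross-check, but both damage one surface. The host protein INI1/SMARCB1 is known to need it, and each mutant impairs INI1 and RNA binding comparably. The case for RNA would be overstated, however precise the affinities. Folding and catalysis do not report this contact, and LEDGF uses another site.

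I would therefore add INI1. Run parallel Alpha binding assays of the GST-tagged domain with INI1 residues 183–304 and with TAR. Use about 100 mM NaCl, because 500 mM weakens RNA binding while sparing INI1 binding. Express background-corrected signals relative to wild type, and include W235F, which retains both. Expect both double mutants to lose both partners, so that the tomograms implicate the shared surface without identifying which partner maturation needs.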